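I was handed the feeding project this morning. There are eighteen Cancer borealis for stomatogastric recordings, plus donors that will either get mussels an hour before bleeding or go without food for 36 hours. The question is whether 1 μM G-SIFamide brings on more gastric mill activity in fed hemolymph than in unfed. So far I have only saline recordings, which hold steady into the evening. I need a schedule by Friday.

Running both samples on each ganglion is tempting, but the first peptide-in-hemolymph application would suppress gastric mill activation for hours, even with washing. Whichever came second would look feeble. I wouldn't catch it from the pyloric rhythm, which keeps responding, and swapping orders would just blur the difference.

So I'll randomize nine ganglia to each feeding state. Each gets 15 minutes of hemolymph alone, then a single 15-minute incubation with peptide added. I'll score rhythm by inferior cardiac bursts of a second or longer with pyloric interruptions, without demanding lateral/dorsal gastric alternation. Each ganglion contributes one rhythmic fraction.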